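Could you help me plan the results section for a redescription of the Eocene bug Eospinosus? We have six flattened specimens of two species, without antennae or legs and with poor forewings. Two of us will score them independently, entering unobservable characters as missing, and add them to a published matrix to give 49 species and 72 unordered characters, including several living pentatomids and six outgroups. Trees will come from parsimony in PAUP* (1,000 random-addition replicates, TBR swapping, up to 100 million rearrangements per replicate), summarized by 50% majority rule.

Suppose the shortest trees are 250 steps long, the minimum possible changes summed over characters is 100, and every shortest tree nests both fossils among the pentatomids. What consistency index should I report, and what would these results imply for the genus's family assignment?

Parsimony places each fossil using its scored characters, with missing entries taking whichever states add no steps. The consistency index divides the minimum possible changes by the tree length, so report CI = 100/250 = 0.40, stating whether uninformative characters were included. That much homoplasy is ordinary for 49 species.

Missing antennae and legs could let the fossils wander between families, but that would appear as conflicting placements among the shortest trees. Yours all nest them among pentatomids, so the result would hold in a strict consensus too. These results would support assigning Eospinosus to Pentatomidae. Present the consensus alongside the preserved synapomorphies that put it there.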